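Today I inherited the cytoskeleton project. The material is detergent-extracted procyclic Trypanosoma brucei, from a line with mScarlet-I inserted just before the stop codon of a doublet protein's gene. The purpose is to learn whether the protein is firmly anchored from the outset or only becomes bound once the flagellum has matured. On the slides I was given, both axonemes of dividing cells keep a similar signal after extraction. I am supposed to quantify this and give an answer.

Surviving detergent tells me that the fusion is bound. Would the untagged protein be there so soon? I cannot tell yet. A C-terminal insertion can give perfect axonemal labelling while wiping out a genuine bias towards the older flagellum. Our cassette displaces the 3′ untranslated region, which often controls expression, and the tag might also upset interactions that postpone binding. Extraction would undo neither effect, and more slides would simply repeat it.

So I need mScarlet-I on the N-terminus too, in a separate line that keeps the gene's own 3′ end. I will extract both lines together and measure background-corrected signal per unit length. For each cell, I will divide the posterior, new axoneme's value by the old one's and graph it against new axoneme length.

Two sets of ratios around one would support early anchoring. Dim new axonemes in the N-terminal line alone would suggest late anchoring, which I would test with an antibody on untagged cytoskeletons. Nobody knows how common this artefact is, so I will assume neither outcome.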